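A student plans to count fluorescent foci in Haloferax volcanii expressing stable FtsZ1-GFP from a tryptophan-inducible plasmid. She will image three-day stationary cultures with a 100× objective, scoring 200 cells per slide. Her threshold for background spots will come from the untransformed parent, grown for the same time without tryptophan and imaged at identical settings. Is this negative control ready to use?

A culture without inducer is being treated as zero, which often causes trouble. Repressed genes can keep working slowly, and a sensitive readout magnifies the remainder. Stationary cells carrying this plasmid can show foci as often without induction as with it. Their spots are multiple, small and about ten times dimmer, and clear within roughly 12 hours of regrowth, unlike the single, persistent, probable aggregates of continuous induction. A threshold set on such cells would dismiss real fusion protein as background.

Leakage, however, requires a gene to leak from. The untransformed parent has no GFP fusion, so it cannot accumulate any, however long it stands. Its signal really is background.

The control is ready. She should set the threshold on the parent, apply it unchanged to the expressing cells, and count their foci as planned.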